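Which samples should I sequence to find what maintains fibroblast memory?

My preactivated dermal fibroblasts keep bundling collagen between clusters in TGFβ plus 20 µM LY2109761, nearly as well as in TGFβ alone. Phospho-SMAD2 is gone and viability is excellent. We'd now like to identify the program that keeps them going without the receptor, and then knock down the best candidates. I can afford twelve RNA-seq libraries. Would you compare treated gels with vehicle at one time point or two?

Accepted answer: Hold the libraries until you know that there is a receptor-independent program to find. At 20 µM, LY2109761 can make healthy, SMAD-silent fibroblasts bundle collagen by way of MEK–ERK. You could end up sequencing a drug response and labeling it memory.

First repeat the bundling assay with threefold dilutions from 20 down to roughly 0.25 µM, with and without TGFβ, at constant DMSO. Score each as (TGFβ − TGFβ with drug)/(TGFβ − vehicle). If bundling disappears around 2 µM and returns at 20, your cells still need the receptor. If drug alone beats vehicle, it is supplying a stimulus. A MEK inhibitor won't settle this, as it also stops ordinary TGFβ-driven bundling.

Then pick the lowest dose that stops SMAD signaling and curbs bundling without killing cells or lifting phospho-ERK/total ERK. Find it empirically, since this behavior is only thinly characterized.

If substantial bundling survives across the titration and drug alone does nothing, memory is worth pursuing. In that case, sequence vehicle, TGFβ, drug and both together in triplicate, at your chosen dose and one time point.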